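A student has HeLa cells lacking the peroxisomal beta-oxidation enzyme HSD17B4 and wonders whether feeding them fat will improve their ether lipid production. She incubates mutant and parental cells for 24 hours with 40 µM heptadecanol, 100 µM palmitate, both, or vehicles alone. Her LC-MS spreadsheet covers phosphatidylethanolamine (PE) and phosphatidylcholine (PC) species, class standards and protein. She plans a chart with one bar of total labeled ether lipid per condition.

**1. What would her chart obscure?**

It would blend two different responses. Palmitate can bring a beta-oxidation mutant's ether PE labeling close to normal without moving its ether PC, so the total understates the fold recovery. It also strongly reduces parental ether PC labeling, which lowers the bar the mutant is measured against. Plotting only PC would hide the rescue altogether.

**2. What should she plot instead?**

Her main panel should show PE(O-39:7), and a second should show PC(O-37:4). For each, she multiplies the marker-to-class-standard area ratio by the standard amount, divides by mg protein, and subtracts the corresponding value without heptadecanol. For supplemented cells, that means "both" minus "palmitate only." Rescue is an increase in the mutant's own PE value, shown beside fed and unfed parental cells.

**3. How can she check her interpretation?**

She should see whether other labeled ether PE species rise too, since the pattern is established only at one dose and duration. If palmitoyl diacyl PC climbs while other PC species drop, she should suspect altered PC composition before concluding that synthesis is inhibited.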